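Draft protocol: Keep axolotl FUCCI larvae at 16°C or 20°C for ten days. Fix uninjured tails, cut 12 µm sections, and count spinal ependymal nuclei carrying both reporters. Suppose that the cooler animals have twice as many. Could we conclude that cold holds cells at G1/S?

Comments: One signature defines your stage, and anything sharing it gets counted too. Beads meant for mouse astrocytes similarly collect myelin-lineage cells, probably through a shared antigen.

Axolotl FUCCI can be double-positive at G2/M as well as G1/S, so a delay before division could masquerade as your result. Findings vary among labs, and colour cannot decide, so check as follows.

1. Give EdU until fixation, for longer than G2 plus M. That is about nine hours in cord, and may be longer in the cold.
2. Set aside mitoses by their condensed chromatin.
3. At each temperature, lengthen the pulse if mitoses are unlabelled, or shorten it if many mVenus-only nuclei are labelled.
4. Score EdU-negative double positives as G1/S and EdU-positive ones as G2/M, then compare temperatures.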